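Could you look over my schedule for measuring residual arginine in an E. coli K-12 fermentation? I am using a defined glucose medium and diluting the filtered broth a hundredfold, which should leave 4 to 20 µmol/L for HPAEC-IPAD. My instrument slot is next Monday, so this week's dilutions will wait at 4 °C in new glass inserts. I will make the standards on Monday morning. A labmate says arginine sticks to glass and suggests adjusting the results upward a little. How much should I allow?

Do not adjust upward, because you will probably read high already. Unwashed glass gives a peak that co-elutes with weakly retained arginine, worth roughly half a µmol/L initially and two or three after a refrigerated week. Monday's standards will miss that growth, so your lowest samples could be inflated by half.

Switch samples, standards, and blanks to polypropylene. These sizes are uncertain across suppliers, so fill both container types with water today and inject them on Monday beside freshly filled ones. Convert each peak to apparent arginine, b. The percent bias is about 100 × b/C, so keep the in-vial concentration C above 20b.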